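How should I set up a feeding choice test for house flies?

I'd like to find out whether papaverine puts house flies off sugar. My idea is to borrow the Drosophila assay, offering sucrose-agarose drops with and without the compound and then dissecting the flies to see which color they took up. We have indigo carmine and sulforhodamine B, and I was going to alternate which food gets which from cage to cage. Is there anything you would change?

Gut color records a meal only for as long as the dye in that meal stays visible. In Drosophila assays using sucrose agarose, food with papaverine in it appears to make indigo carmine harder to see over time. Whether that carries over to house flies isn't established, but you would be using the same compound, dye and food.

If the blue vanished in your blue-papaverine cages, flies that sampled both drops would pass for sugar-only feeders, and those that took only papaverine would pass for nonfeeders. The compound would look more deterrent than it is, and the other cages would only dilute that error.

I would therefore drop the alternation. Give the papaverine drops sulforhodamine B and the plain drops indigo carmine in every test cage. The Drosophila amounts are 0.5 and 0.25 mg/mL respectively, so try those and confirm that you can score both colors in your species.

Any taste for one dye will now be mixed into your result. Set aside some cages for red sucrose versus blue sucrose, and read your papaverine cages against that baseline.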